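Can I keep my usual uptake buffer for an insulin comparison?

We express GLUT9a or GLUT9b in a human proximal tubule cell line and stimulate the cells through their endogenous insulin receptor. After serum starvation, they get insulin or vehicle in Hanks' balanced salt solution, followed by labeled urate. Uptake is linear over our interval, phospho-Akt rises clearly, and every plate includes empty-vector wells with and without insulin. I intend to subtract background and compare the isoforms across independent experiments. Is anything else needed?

Keep your buffer and go ahead. The setting that calls for a different one is the Xenopus oocyte responding through its native insulin receptor. There, as little as 2 mM external K⁺ can conceal a large effect and change which isoform appears more responsive, so treatment and uptake are done with KCl replaced by NaCl.

Your transporters are in human kidney cells, so that oocyte behavior is not at issue. Mammalian cells routinely respond to insulin at ordinary K⁺ concentrations, as your blot confirms. Taking K⁺ away would stall their sodium pump and disturb their ion gradients, making the experiment harder to interpret.

Normalize each well to protein and subtract the empty-vector value for the matching treatment. For each isoform, give basal uptake, stimulated uptake, their ratio and their difference, with confidence intervals. Use independent experiments as the replicates, and test the isoform-by-insulin interaction to ask whether the responses differ. If basal uptake differs much between the constructs, check their surface expression before attributing that to the transporters' intrinsic activity.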